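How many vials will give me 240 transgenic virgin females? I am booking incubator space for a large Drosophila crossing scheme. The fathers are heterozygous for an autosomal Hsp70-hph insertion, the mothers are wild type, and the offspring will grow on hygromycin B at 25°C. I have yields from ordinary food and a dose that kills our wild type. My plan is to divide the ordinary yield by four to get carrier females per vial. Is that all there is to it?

Your calculation assumes that every carrier survives the drug. With Hsp70-hph at a constant 25°C, many or even all could die. Basal expression that supports G418 selection can be inadequate for hygromycin, and weakening the food risks letting non-carriers through. Establish induction and dose before booking space.

1. Dry 8 mL of food per vial overnight. Poke about 20 holes three-quarters deep, add 160 µL of aqueous drug at 50 times the final concentration, and allow 48 hours for soaking.
2. Prepare a dose series, including vehicle, for both your cross and non-carriers of the same background. Allow four heated and four unheated vials for each combination.
3. Add three pairs per vial on day 0 and keep them at 25°C.
4. After 24 hours, submerge the heated set three-quarters deep at 37°C for 30 minutes, then return it to 25°C. Repeat on days 3, 5 and 7, then remove all parents.
5. Count adults through day 21. Divide each drug yield by the vehicle yield under the same heat treatment.
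6. Pick the lowest dose that kills all non-carriers without appreciable carrier loss. The cross should give about 50% relative survival, with every survivor positive by PCR. Twice the relative survival then estimates the fraction of carriers surviving.
7. Calculate carrier females per vial as heat-shocked vehicle yield × 1/4 × that fraction, and divide 240 by the answer.

If, for example, the heated vehicle yield were 80 and the fraction 0.9, you would expect 18 females per vial and need 14 vials, plus spares for missed virgins and infertile crosses.

The hygromycin evidence comes from a single cassette and site, so let your unheated vials show how much induction matters in your line. If the scheme ends in behavioural assays, rear the assay generation without drug or heat.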